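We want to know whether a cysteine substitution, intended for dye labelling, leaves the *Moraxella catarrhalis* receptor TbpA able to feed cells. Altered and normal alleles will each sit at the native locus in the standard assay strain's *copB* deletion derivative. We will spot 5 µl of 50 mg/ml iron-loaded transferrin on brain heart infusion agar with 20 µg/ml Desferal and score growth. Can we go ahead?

Overexpression often disguises a weak receptor, but your alleles are at their native locus.

Your design does resemble a risky one, in which a single component is altered and only the final outcome is scored. A working detour can then hide the defect. Ordinarily, cells lacking TbpA grow fully at this Desferal level, probably on iron released from transferrin. But that detour needs the transporter CopB, which your host lacks. With both proteins gone, there is no growth under these conditions, so a patch in your strain means that TbpA works.

Go ahead at 20 µg/ml. Spread 100 µl of each log-phase culture at OD600 0.05 and add your spots. Expect modest patches even with the normal allele, as is usual for this host, and score the substitution against that strain.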